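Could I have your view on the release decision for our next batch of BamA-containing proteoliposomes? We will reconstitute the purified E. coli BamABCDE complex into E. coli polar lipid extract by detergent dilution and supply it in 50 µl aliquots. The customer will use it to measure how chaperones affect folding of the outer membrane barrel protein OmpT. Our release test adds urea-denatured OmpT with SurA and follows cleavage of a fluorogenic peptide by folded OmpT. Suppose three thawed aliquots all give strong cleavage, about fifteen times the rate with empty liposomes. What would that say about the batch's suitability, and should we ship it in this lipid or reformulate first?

Your readout depends on OmpT becoming an active protease, so I would look at what else in the tube could produce or inflate that signal. Urea comes in with the substrate, and SurA could bring a trace of protease from its purification, but both also go into the empty-liposome reaction. Neither explains a fifteenfold difference. That comparison also accounts for unassisted folding into the lipid.

The polar extract is more than a scaffold. It can carry traces of lipopolysaccharide, which OmpT needs for full activity, so absolute cleavage rates may vary between lipid lots. Your customer, however, will compare chaperones within one batch, where that contribution is constant. The extract is also rich in phosphatidylethanolamine and phosphatidylglycerol, which slow spontaneous barrel insertion. That is useful here, because it keeps folding dependent on BAM. A thinner synthetic bilayer could raise the background, while removing lipopolysaccharide could weaken the signal.

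Detergent dilution leaves a little detergent behind, and micelles can fold OmpT. Dilution sufficient to form vesicles should leave too little to account for such strong activity. Some complexes will face inward, but that lowers capacity equally for every chaperone tested. Freezing is covered, since you are testing thawed aliquots, just as the customer will use them.

The BAM preparation is the one ingredient wholly absent from your control. It comes from E. coli outer membranes, where native OmpT resides if the host expresses it. Common BL21 hosts lack OmpT, so carryover is unlikely, but you have not named the strain, and already folded enzyme would mimic success.

Ship in E. coli polar lipid, without reformulating. I am fairly confident that this result would show active BAM suitable for the customer's chaperone comparisons. Include one well with proteoliposomes and peptide but no added OmpT in the release run, and sign off when it reads near background, which excludes the small risk of co-purified protease.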